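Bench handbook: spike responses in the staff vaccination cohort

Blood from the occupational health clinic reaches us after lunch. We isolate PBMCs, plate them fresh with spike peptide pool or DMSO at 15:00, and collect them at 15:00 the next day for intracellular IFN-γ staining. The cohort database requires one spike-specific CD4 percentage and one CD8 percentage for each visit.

Going straight from CD3 to CD4/CD8 overcounts here, because responders' IFN-γ activates bystanders, which can become most producers by harvest. Requiring CD69 fails because bystanders express it too.

1. Keep live, single CD3+ lymphocytes to eliminate NK bystanders.
2. Reject TCRγδ+ and Vα7.2+CD161-high (MAIT) events, because their activation depends on the peptide response and survives DMSO subtraction.
3. Measure IFN-γ within the remaining CD4 and CD8 populations, so that denominators are conventional cells.
4. Subtract identically gated DMSO values to remove ordinary background.

Without these antibodies, reschedule for an eight-hour stimulation, which largely avoids bystanders.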